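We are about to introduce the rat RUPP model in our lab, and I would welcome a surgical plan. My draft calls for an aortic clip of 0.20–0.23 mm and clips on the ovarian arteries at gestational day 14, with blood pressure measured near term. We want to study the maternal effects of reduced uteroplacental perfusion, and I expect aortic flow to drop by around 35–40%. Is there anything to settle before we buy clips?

Decide first which circulation you need to restrict. Even the wider of those clips initially reduces downstream aortic flow by about 85%, hindquarters included. This is documented for 0.23 mm silver clips plus ovarian clips in anesthetized day 14 Sprague-Dawley dams. Don't count on another strain or a tighter gap doing better.

For uteroplacental restriction alone, use four 0.10 mm clips, one on each uterine and each ovarian artery, and none on the aorta. Aortic flow is preserved and pressure rises about as much. You will still lose more than half the litter.

If an acute 35–40% aortic reduction is essential, pilot about 0.43 mm, which is a rule of thumb from practice. Under stable anesthesia, compare ten minutes of baseline probe readings with five minutes after clipping, alongside shams clipped on fat. Adjust the gap to target, and check whether hypertension still develops.

The customary gap suits replication of conventional RUPP, or work that needs hypertension and can tolerate ischemic hindlimbs. Your question concerns the uteroplacental supply, so buy the 0.10 mm clips.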